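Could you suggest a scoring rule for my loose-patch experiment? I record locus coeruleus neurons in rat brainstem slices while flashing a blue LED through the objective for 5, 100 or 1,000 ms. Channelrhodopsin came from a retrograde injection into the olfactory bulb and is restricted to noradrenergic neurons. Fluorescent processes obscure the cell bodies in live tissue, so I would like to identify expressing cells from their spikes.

Score a cell as expressing if it reliably fires more during repeated 1,000 ms flashes than in the second before each. Keep it even when brief flashes fail. A weak photocurrent charges these slow membranes gradually, giving late, scattered spikes, and insisting on tight timing would sacrifice about a third to a half of responders. With opsin restricted to noradrenergic cells, neighbours appear to receive inhibition, making relayed excitation improbable. Support is modest and laboratories disagree, so check a few slow responders under synaptic blockers, where a direct response should persist.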